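Fluid balance is meant to show how well a drink rehydrates an athlete. Subtracting urine from intake, however, counts stool water as retained. Concentrated milk drinks can leave unabsorbed carbohydrate holding water in the bowel, so the score flatters them unless stool is measured too.

Substrate depletion is meant to show how quickly microsomes metabolise a drug. Hydrophobic drugs also disappear without metabolism, by amounts that differ inexplicably between preparations, and measuring metabolites may be necessary. The mechanisms differ, but each method assigns a mixed total to a single process.

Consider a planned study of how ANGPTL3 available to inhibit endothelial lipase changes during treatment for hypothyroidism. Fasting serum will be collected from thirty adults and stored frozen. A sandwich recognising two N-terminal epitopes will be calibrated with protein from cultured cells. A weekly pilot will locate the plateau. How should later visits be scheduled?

The schedule will rest on an aggregate signal, although only one contributor matters. The others raise its level and may impose their own timing. Here the counterpart of stool water and unmetabolised loss is full-length monomer, which appears both inactive and predominant in serum. The calibrator is mostly inhibitory trimer and, like a control from another microsome preparation, cannot reveal the excess. In healthy serum the overstatement is more than twofold. Whether treatment changes the ratio is unknown, so the pilot might locate a plateau while trimers are still moving.

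Measure trimers in the pilot before fixing any visits. Use one N-terminal monoclonal for both capture and detection, so that capture blocks a monomer's only epitope. Verify that size-fractionated serum yields one early peak, which should grow with added wild-type protein and barely respond to the monomeric mutant L124A. Record the trimer-to-total ratio each week in matching units, keep the fasting interval constant, and place the later visits around the trimer curve.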